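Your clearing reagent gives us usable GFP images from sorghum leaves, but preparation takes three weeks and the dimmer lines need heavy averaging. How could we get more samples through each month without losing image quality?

Your best gain is likely to come from cutting the tissue smaller and starting overlapping batches every week. I don't know which reagent you have, so I'm assuming an aqueous, detergent based one such as ClearSee. Sorghum's waxy cuticle means that solutions enter mainly through cut edges, so try strips 1 to 2 mm wide, cut across the veins and avoiding the midrib. If cross sections would answer your question, 100 to 200 µm hand or vibratome sections often clear within days.

Vacuum infiltrate with fresh 4% formaldehyde in PBS, starting with one to two hours of fixation. Overfixing can dim GFP and raise background, but underfixed pieces can lose signal during clearing even if they sank. In rice leaves, the GFP variant mClover3 needs the surface scraped with a razor and three hours under vacuum, released every 15 minutes. That may not carry over to your GFP in sorghum, but try it if shallow cells look dimmer cleared than alive. Wash well, infiltrate the clearing solution too, and rock in at least twenty volumes in the dark. Change it daily while it turns green, then every two or three days. Multiwell plates with mesh inserts make this quick. If tissue browns, freshly added sodium sulfite at about 50 mM helps in ClearSee. Warming to 30 to 37 °C may also speed clearing, but check that your GFP tolerates it.

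At the microscope, collect more light so that you need less averaging. Use a high numerical aperture glycerol or silicone objective if available, your most sensitive detector, and a window of about 500 to 540 nm. For dim lines, opening the pinhole to 1.5 Airy units gains signal for a modest loss of optical sectioning. Scan only the region you need, with pixels and z steps no finer than necessary. Bright lines may need no averaging at all.

Before switching, split leaves from one dim line and a non-transgenic plant between the old and new methods. Image a live piece first, then the rest at days 4, 7, 14 and 21 with identical settings, and adopt the earliest point that matches your present signal over background at the depth you need. If three weeks still proves necessary, weekly batches will keep the microscope supplied anyway.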